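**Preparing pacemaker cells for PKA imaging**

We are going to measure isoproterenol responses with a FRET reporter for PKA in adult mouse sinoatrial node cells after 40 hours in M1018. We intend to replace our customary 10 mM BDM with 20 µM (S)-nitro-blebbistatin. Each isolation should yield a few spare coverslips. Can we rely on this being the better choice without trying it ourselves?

**Answer.** No. Results are mixed across labs, with some finding BDM satisfactory, and your spare coverslips let you settle the matter locally. Your choice is the right default, though. The nitro compound maintains length and spindle shape for 40 hours in M1018 and allows FRET imaging after washout, while cells in BDM become short and rounded.

**Check.** Run both drugs and a drug-free control side by side for three isolations. At 0 and 40 hours, score everything in large, randomly placed fields, since the occasional pristine cell in BDM makes a quick glance unreliable. Divide elongated cells by all cells, including rounded ones, and multiply by 100. Also measure along each cell's midline, and tally cells per field to spot detachment.

**Action.** Poor preservation everywhere calls for a look at your isolation, medium and doses. If BDM does well and is no worse, you can retain it once function is confirmed. If (S)-nitro-blebbistatin leads, or the spare cells never materialize, include it at 20 µM from plating onward and wash it out before recording your baseline.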